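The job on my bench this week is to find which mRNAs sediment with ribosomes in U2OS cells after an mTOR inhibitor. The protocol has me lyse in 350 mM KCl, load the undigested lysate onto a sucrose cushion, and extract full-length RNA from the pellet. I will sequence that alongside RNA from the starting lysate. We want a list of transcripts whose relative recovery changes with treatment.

U2OS cells, high salt and a cushion remind me of a problem in ribosome footprinting. With mild micrococcal nuclease digestion, 350 mM salt leaves a larger 3′UTR share than 100 mM, sometimes about a fifth of mRNA reads, and heavier digestion lowers it. Labs report different outcomes, so if I were making footprints that way I would test it myself.

My lysate goes onto the cushion undigested, however. There is no nuclease step whose products could depend on salt. Each recovered mRNA brings its whole 3′UTR along, so reads there are expected and belong in its count. I can follow the ordinary procedure.

First, I will grow three independent cultures for each of the drug and vehicle conditions and harvest them at similar density.

Second, I will lyse them on ice in the same buffer, with magnesium, cycloheximide and RNase inhibitor, to preserve the ribosome complexes and RNA. After clearing debris, I will save an aliquot of each lysate as its input.

Third, I will load matched amounts onto identical cushions and spin them together, so that handling does not favor either condition.

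Fourth, I will extract RNA from pellets and inputs and confirm its integrity. All samples will get the same rRNA depletion and library preparation.

Fifth, I will count reads over all exons of each gene, including untranslated regions, and normalize for library size.

Finally, I will test whether each gene's pellet-to-input ratio changes with the drug. Including the input separates a change in recovery from a change in how much of that mRNA the cells contain. I will describe the result as relative co-sedimentation, since that is what the pellet measures.

The 350 mM buffer stays, and I will start the cultures with the protocol as written.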